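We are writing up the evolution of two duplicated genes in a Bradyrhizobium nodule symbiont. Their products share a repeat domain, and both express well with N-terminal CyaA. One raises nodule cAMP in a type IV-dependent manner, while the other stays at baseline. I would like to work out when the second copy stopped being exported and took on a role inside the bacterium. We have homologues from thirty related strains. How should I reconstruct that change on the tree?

First establish that there is a change to reconstruct. Your second copy is currently inconclusive. Proteins with a common domain can favour opposite reporter positions, and some are exported efficiently only with CyaA on the C-terminus, notwithstanding the usual C-terminal signal. Good expression does not show that a fusion can be transported. You could end up dating an effect of your tag.

Clone the second gene without its stop codon ahead of CyaA, keeping your promoter and backbone. Check the protein, then compare both orientations in wild type and the secretion mutant. Use the first copy's working fusion as the positive control, with uninoculated tissue and reporter-only nodules for background.

If either orientation gives a repeatable, secretion-dependent rise, code both copies as exported and drop the proposed loss. If both are expressed and negative with sound controls, write "translocation not detected", giving orientations and harvest times. That still would not demonstrate an internal role.

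Little is known about how widespread these preferences are, so test both fusions for any homologue whose status determines where a loss falls on your tree.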